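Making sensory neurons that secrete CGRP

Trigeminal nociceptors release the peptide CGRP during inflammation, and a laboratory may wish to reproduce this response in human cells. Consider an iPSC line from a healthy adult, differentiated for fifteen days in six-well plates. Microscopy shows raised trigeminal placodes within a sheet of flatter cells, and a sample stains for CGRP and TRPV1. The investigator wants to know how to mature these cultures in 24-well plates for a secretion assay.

The decisive choice is to carry the flat cells forward with the placodes. They appear to provide an unidentified signal that maintains peptidergic fate. Placodes picked for purity lose CGRP and become non-peptidergic nociceptors, and early CGRP or TRPV1 staining gives no warning because both fates show it. Leaving the dish unpassaged preserves fate but allows overgrowth. The solution is to replate everything at around day 15.

First, coat the new wells with Matrigel. Prepare medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Together, Matrigel and forskolin lessen the apoptosis that occurs on polyornithine/laminin.

Next, lift the complete culture with Accutase, following digestion under the microscope, and ease it into single cells. Resuspend in the prepared medium and seed 200,000 total cells/cm². A 1.9 cm² well therefore takes 380,000 cells, although nearby densities deserve a pilot in any new format. Continue to at least day 55 of differentiation. Do not sort or add antimitotics without testing the consequences.

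Then confirm identity by staining for CGRP alongside a neuronal marker. Roughly nine in ten neurons should be positive, though the well remains a mixture of cell types. Persistent RUNX1 and RET without CGRP signal the other fate. About half the neurons should respond to 10 µM capsaicin.

Finally, measure CGRP by ELISA after 24 hours of inflammatory soup and divide by the vehicle value, expecting a ratio of around three to five. Forskolin stimulates release and must be equal throughout. Include 80 mM KCl for four hours as a positive control, and check for suppression by 10 µM sumatriptan given one hour before and during stimulation.

The evidence base is small, so repeat these checks for each line. The procedure is not established for dorsal root ganglion neurons made through neural crest.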